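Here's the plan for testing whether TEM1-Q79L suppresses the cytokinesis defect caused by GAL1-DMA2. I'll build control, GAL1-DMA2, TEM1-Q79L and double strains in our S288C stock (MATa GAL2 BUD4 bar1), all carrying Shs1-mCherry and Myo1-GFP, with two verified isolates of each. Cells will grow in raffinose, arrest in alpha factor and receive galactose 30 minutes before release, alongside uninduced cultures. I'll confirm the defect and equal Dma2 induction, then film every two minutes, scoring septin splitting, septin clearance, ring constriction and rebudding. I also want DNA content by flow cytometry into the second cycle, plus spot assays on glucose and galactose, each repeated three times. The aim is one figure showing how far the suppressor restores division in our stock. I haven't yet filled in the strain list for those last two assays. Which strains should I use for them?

The main consideration is that Shs1-mCherry and Myo1-GFP sit in the very structures whose behavior you are measuring. Either tag could slightly weaken the neck and change its sensitivity to excess Dma2. That might seem a reason to use untagged strains wherever you don't need fluorescence, but your figure has to connect septin clearance, division and growth in the same cells. If the movies showed rescue and untagged spots did not, you couldn't tell whether the assay or the genotype was responsible. All four genotypes share the tags, and you are already confirming the defect in that background.

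The tags are also unlikely to disturb the DNA measurement. Ethanol fixation and the usual protease treatment should leave very little fluorescence from a neck protein compared with the DNA stain. Nor does the stock call for a substitute, since GAL2 supports galactose uptake and functional BUD4 avoids a separate weakness in the septin double ring. Residual alpha factor can delay release in bar1 cells, but that would show in your control and uninduced cultures.

What does matter for the cytometry is what becomes of cells that fail to divide. They should rebud and replicate while still joined, then pass through the instrument as single objects with 4C or more DNA. A routine singlet gate could discard them and make the defect look mild. Those same chains would count as single colony-forming units, but spotting from uninduced raffinose cultures means they should form only after plating.

I would expect the assays to agree in direction, though perhaps not in size. The movies cover a division or two, while the plates demand days of growth under Dma2 overexpression. With identical strains, such a difference tells you something about how durable the suppression is.

Use the same four tagged genotypes, with both isolates of each, for flow cytometry and spots, and keep the high-DNA events in your analysis. I'm confident those eight strains are the right list, and you don't need to build any others.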